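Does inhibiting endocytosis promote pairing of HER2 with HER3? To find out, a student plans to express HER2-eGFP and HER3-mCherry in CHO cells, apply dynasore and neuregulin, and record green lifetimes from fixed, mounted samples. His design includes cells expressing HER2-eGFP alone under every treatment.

**What besides pairing could shorten the lifetime?** Dynasore's own broad fluorescence could. It can withstand fixing, permeabilising, borohydride and washing, permeate the mountant, and make 2 ns look like roughly 0.7 ns.

**Will his treated reference compensate?** It will not do so reliably, because the drug's photon fraction depends on expression and quenching.

**What should he add?** Since persistence is little studied, he should first image fully processed, untransfected drug and vehicle samples in both channels, replacing dynasore if it adds appreciable light. He should then confirm that acceptor anisotropy falls whenever lifetime does.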